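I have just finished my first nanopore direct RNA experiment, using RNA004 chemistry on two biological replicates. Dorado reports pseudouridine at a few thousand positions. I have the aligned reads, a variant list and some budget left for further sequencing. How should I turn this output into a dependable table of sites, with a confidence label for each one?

Spend that budget on unmodified in vitro transcribed RNA covering your transcripts. Analysed with the same model and thresholds, it gives a false-positive rate for each 9-mer. Until then, your calls are provisional.

You may be advised to confirm sites by U-to-C errors. That advice comes from RNA002. With your chemistry, those errors often nearly vanish at real pseudouridines, so even a 10% requirement can reject complete modification. Do not add C reads to your modified count either, because variants and misalignment also produce them.

At nonvariant positions, count reference-matching reads called modified (M) or canonical (K), and require M + K ≥ 20. Calculate M/(M + K) minus the control rate for the 9-mer centred there. Retain and rank values of at least 20%.

Label sites uncertain for sparse coverage, low-complexity sequence or a putative modification within five bases. Award high confidence only with independent evidence, such as chemical mapping in your cell type. Replicates can share errors.

Experience across labs is mixed, so verify key sites using modified and unmodified synthetic pairs.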